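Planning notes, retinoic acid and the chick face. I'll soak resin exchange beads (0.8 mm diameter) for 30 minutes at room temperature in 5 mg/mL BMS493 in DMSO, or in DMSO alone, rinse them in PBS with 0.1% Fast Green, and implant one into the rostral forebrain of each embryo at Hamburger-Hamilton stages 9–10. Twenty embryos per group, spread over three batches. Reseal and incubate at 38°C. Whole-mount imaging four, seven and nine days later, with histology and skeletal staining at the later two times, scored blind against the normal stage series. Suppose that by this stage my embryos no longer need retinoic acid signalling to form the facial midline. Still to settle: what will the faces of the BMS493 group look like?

Many survivors will probably have malformed faces, including clefts, asymmetry or deficient upper beaks, and so will the DMSO controls. I should also expect substantial deaths in both groups.

The cause is bead size. At stages 9–10 the forebrain is only roughly 0.3–0.5 mm across, so a 0.8 mm bead cannot fit without tearing or grossly distorting the tissue that patterns the facial midline. On my assumption BMS493 adds no midline defect, and the rinsed-off solvent matters little. Blind scoring should reveal similar damage in both groups, which could obscure any drug effect. I'll switch to beads of about 0.1 mm, with which both groups should form essentially normal midlines.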